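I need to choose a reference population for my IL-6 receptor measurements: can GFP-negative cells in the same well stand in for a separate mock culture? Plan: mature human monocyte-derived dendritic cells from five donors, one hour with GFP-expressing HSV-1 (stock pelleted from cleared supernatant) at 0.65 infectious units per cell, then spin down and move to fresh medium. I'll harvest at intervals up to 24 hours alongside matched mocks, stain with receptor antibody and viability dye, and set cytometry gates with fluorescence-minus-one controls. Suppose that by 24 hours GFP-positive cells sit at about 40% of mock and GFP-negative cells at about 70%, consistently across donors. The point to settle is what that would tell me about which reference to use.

At face value, GFP-negative cells cannot replace mock, because they have lost about 30% of their receptor signal themselves. Against them, GFP-positive cells would read 40/70, or about 57%, turning a 60% reduction into an apparent 43% reduction and hiding the change in the negative cells entirely.

Could that change come from the inoculum? Pelleting also collects HSV-1 light particles, which deliver viral proteins without a genome and so produce no GFP. They could lower the receptor without any influence from infected neighbours. That would matter for a claim about how the loss arises, but it makes no difference to the choice of reference. Whether light particles, abortive infection or signals from neighbours are responsible, these cells sit consistently below unexposed cells from the same donor.

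The first reading holds. Use donor- and time-matched mocks as the reference at every harvest, and report GFP-positive and GFP-negative cells separately against them, labelling the latter as virus-exposed, GFP-negative cells.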